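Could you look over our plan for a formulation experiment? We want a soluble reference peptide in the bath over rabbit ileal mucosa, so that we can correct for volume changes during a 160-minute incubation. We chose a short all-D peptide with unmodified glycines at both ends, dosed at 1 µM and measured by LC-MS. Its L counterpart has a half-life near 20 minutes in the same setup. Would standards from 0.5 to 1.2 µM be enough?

Estimate survival first, using just twice the L half-life, or 40 minutes. Glycine has no mirror-image form, so your peptide's ends remain open to mucosal peptidases despite the D-residues beside them.

The surviving fraction is 2^(−t/half-life). At 160 minutes after dosing, that is about 6%, or 60 nM. Half-lives of 20 and 80 minutes give a planning range of roughly 4 to 250 nM, all below your lowest standard. A reference that decays like this would ruin your volume correction.

Evidence for the factor of two is limited and reports conflict, so test it before choosing another marker. Calibrate from about 3 nM to 1.2 µM, checking sensitivity after quenching, and sample at 0, 10, 20, 40, 60 and 80 minutes. Plot ln(concentration) against time. If the plot is straight, the half-life is −0.693/slope.

Track products missing either glycine or both, since the L form's main fragment may no longer dominate. Their appearance helps distinguish cleavage from uptake or sticking. If cleavage is confirmed, switch to an established nonabsorbable marker.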